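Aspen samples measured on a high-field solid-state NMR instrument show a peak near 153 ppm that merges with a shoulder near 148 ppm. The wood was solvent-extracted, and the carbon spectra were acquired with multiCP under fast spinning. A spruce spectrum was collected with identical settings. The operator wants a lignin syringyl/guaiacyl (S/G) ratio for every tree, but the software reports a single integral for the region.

Lock peak positions, widths and shapes after fitting one typical spectrum, and refit every tree with only amplitudes free. Divide the S area (153 ppm) by the summed G areas (148.5 and 146.5 ppm).

This matches HSQC and pyrolysis mass spectrometry far better than subtracting spruce, whose own shoulder at 153 ppm probably cancels genuine S intensity. Expect subtraction to keep the approximate order while giving bunched ratios that are about half as large. Experience is mixed across laboratories, so confirm performance on your instrument by running HSQC on a few samples.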